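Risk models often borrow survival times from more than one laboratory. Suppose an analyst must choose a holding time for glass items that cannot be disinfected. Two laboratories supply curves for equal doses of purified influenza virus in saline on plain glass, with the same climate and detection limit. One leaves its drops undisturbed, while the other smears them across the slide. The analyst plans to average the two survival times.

Convert each inoculum to surface density first: concentration × volume / wetted area. On plain glass, this quantity fixes how long purified influenza virus remains detectable. A dose smeared over tenfold more area disappears about five times sooner, so both laboratories can be right while their average understates the life of a compact deposit.

Obtain scaled photographs of both footprints, and request a run at equal density before blaming any disagreement on the glass or the laboratory. Discard the average, and base the holding time on data that represent the densest contamination the items are likely to receive.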